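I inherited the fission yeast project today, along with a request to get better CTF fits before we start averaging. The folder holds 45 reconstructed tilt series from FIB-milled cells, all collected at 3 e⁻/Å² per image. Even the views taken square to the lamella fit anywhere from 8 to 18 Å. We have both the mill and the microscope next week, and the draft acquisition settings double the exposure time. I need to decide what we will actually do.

Doubling the exposure should buy me a higher confidence score with about the same fitted resolution. At roughly 1–9 e⁻/Å², untilted fits follow lamella thickness, probably because the spread of defocus through the slab erases the outer rings. So the milling day matters most. I'll measure thickness in every tomogram, plot those fit limits against it, and mill to wherever the fits become good enough, provisionally 180 nm or less. Since this is only a correlation, I'll then verify that the new lamellae came out thinner and really fit further.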